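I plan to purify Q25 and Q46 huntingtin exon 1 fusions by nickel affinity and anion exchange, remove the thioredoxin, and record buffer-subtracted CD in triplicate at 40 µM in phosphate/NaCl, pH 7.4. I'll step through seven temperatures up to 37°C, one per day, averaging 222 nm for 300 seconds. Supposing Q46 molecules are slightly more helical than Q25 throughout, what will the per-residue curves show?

A stepwise CD temperature series works for proteins that stay soluble and equilibrate reversibly, so that each reading depends only on temperature. Dividing by concentration and residue count also assumes that all the protein you loaded is still dissolved in the beam.

Cleaved Q46 exon 1 is unlikely to meet those conditions. Thioredoxin is what keeps it manageable, and removing the tag is a standard way to start aggregation. The N-terminal 17 residues promote oligomer formation, and the expanded glutamine tract then converts to beta-rich fibrils. At tens of micromolar and neutral pH, this typically takes hours to a day or so when warm. Cold slows it, but you are allowing a week at 40 µM while steadily warming. Q25 aggregates much more slowly, although it may not stay entirely monomeric either.

Because the true helical difference is slight, losing even roughly a tenth of the Q46 signal could erase it, and I would expect considerably more of the protein than that to aggregate. Beta structure contributes at 222 nm too, while scattering, absorption flattening and settling reduce the apparent signal. A single wavelength cannot separate these effects, and triplicates may all drift alike.

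Q46 may therefore start slightly more negative than Q25, but I expect its curve to become dominated by aggregation, most likely losing magnitude and meeting or crossing the Q25 curve as material settles. It would then look less helical, or more temperature-sensitive, than its monomers really are. Use freshly cleaved, monomer-purified aliquots at a few micromolar in a longer cell, and finish each series within an hour or two. Collect full spectra, return to the starting temperature, and confirm the soluble concentration after spinning. If Q46 still drifts, keep the tag on and subtract a thioredoxin control.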